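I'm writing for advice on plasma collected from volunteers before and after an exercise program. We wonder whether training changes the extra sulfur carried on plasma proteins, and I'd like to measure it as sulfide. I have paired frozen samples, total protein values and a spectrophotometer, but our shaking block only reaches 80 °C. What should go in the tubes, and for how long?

Use only alkali, SDS and zinc. You may see ascorbate recommended, but no reducing agent is required, and in NaOH at your temperature it markedly diminishes the sulfide recovered from albumin.

Bring plasma containing 0.5 mg protein to 50 µL. Before any heating, add 100 µL of 0.4 M trisodium phosphate (less variable than NaOH), 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Start with an hour in capped tubes, and run a time course on pooled plasma to choose a time on the plateau.

Pellet the trapped sulfide, rinse it three times with phosphate-buffered saline, and quantify it as methylene blue at 663 nm using matching blanks and standards. Normalize to protein, and check an albumin spike, expecting slightly incomplete recovery.

Be careful about calling this extra sulfur. Pretreatment with 50 mM TCEP for 30 minutes at 37 °C should remove most of the signal, but TCEP also cleaves disulfides, which themselves yield sulfide in hot base. Describe any paired difference as a change in alkali-labile sulfur.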